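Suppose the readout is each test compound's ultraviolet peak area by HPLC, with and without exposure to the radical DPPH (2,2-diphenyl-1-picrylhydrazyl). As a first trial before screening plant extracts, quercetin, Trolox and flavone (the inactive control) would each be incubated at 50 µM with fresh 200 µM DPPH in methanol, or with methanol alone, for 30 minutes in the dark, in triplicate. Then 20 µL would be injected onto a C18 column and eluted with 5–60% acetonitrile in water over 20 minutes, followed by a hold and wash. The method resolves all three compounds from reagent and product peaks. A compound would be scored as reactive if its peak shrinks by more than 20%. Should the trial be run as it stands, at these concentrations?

The first requirement is enough radical to remove more than 20% of each active compound. At 200 µM DPPH and 50 µM compound, four equivalents are available. Trolox consumes about two, so complete conversion is possible. Quercetin can consume four or more as its products react further, which might exhaust the radical. However, the readout is loss of the parent, and crossing the threshold requires only 10 µM to react. Even at six radicals per molecule, that takes just 60 µM DPPH.

Reaction time and selectivity come next. Both antioxidants react with DPPH in methanol within seconds to minutes, so 30 minutes is sufficient. Flavone has no phenolic hydroxyl group and should remain intact. Fresh reagent and darkness limit radical decay and photochemistry, while the methanol-only incubations account for losses unrelated to DPPH. Some oxidised material could in principle return to the parent, but no reducing quench is added, and disproportionation of intermediates cannot undo the net oxidation.

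Detection must also be adequate. A 20 µL injection at 50 µM contains 1 nmol, or about 220–300 ng, which is ample for ultraviolet detection and far below the capacity of an ordinary analytical column. Injecting methanol into 5% acetonitrile can distort early peaks, but these compounds are well retained and should refocus. Unacidified eluent may cause some tailing, although this would affect treated and untreated samples alike, and the stated resolution rules out reagent or product peaks concealing a loss.

Finally, the threshold must exceed measurement scatter. Even with 5% variation between replicates, the difference between two triplicate means would have a standard error of about 4%, making a spurious 20% fall in flavone unlikely. Competition for DPPH could matter in plant extracts, but it does not arise between compounds incubated separately.

The expected result is extensive loss of quercetin and Trolox, with flavone essentially unchanged. The trial should be run as it stands, at the stated concentrations.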